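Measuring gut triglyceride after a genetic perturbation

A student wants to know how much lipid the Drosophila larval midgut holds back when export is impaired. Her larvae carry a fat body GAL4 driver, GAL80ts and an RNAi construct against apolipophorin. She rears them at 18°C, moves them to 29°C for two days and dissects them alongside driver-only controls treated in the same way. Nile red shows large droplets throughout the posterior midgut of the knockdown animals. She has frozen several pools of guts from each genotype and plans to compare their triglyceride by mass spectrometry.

The lipid stored in a gut changes at a rate equal to uptake plus synthesis, minus export and consumption. A rise in triglyceride therefore reflects an export block only while lipid keeps coming in.

This matters when export is blocked with dominant-negative dynamin in enterocytes. Droplets then build up within 3 to 6 hours but are strongly reduced by 24 hours, possibly because uptake also fails, although that explanation is untested. Such guts should be harvested at about 6 hours, and a two-day induction could hide or reverse the effect.

The student, however, has depleted lipophorin, the carrier that takes lipid away from the gut, and has left dynamin alone. Lipophorin depletion causes sustained retention, and RNAi needs time to lower the existing protein. Her two-day induction is appropriate, and she can analyse the frozen pools in the usual way.

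1. Confirm that knockdown and control pools were matched for developmental stage, diet and time at 29°C.
2. Confirm depletion in siblings, for example by blotting haemolymph for apolipophorin.
3. Assay spare guts for total triglyceride and scale the internal standard to that amount. The images show that retention has occurred, but they cannot supply a fold change.
4. Add the standard, extract all pools together and measure triglyceride and polar lipids in randomised order.
5. Divide the triglyceride in each pool by its polar lipid to allow for differences in the amount of tissue.
6. Divide the mean knockdown ratio by the mean control ratio, and report a confidence interval using independent pools as replicates.
7. Express each triglyceride species as a proportion of the total to see whether composition has also changed.

A ratio above control, together with the staining and confirmed depletion, can be read as lipid retained through impaired export. There is no need to repeat the experiment with a shorter induction.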